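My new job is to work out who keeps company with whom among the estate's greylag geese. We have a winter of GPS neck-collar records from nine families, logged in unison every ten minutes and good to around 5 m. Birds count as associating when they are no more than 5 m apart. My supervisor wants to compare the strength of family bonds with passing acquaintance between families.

Passing acquaintances will slip between fixes, so minute-by-minute predictions from each goose's movement model should help. Can I assume they only add associations? No, because smoothing birds individually can nudge relatives out of range for an entire interval. Families have plenty of associations to lose and could end up looking weaker overall.

I'll mark ten-minute blocks containing any close minute, calculate blocks per day, and set that beside each pair's raw rate. I'll use the predictions for rare links, and show raw figures too wherever relatives' observed associations disappear.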